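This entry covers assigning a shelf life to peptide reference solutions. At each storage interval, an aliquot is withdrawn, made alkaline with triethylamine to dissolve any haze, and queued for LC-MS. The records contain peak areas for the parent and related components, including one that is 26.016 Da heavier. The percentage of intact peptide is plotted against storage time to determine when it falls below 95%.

These peak areas reflect both storage and sample preparation. Triethylamine, including fresh or distilled material, can supply acetaldehyde that adds 26.016 Da to peptide N-termini. Counting that adduct as storage damage could shorten the assigned shelf life unjustifiably.

1. Suspend the fit and fragment the heavier component. Shifted b ions with unchanged y ions place the addition at the N-terminus.

2. Mix n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, and leave it for 20 minutes at room temperature. This traps the aldehyde before peptide arrives.

3. Analyze one stored sample with no amine, with untreated amine and with pretreated amine. A peak confined to the untreated-amine preparation implicates the reagent. Peptide spiked with acetaldehyde provides a positive control.

4. If the reagent is responsible, remeasure retained aliquots using pretreated base. Avoid a fixed correction, because the reaction is reversible and aqueous amine stocks may worsen with age. Yields at millimolar amine concentrations are unestablished and may be small.

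5. Determine the 95% crossing from the new measurements, so that it represents changes during storage.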